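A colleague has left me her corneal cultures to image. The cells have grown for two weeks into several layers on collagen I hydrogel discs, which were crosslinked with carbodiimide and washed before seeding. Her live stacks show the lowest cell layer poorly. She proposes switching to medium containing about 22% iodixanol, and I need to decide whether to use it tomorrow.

Iodixanol causes trouble when soluble collagen still has to assemble into fibrils, because a few percent can keep it from gelling on warming. These discs are already solid and covalently crosslinked, so there is no setting step left to inhibit. I will go ahead with her suggestion. I will make the medium isotonic, confirm an index near 1.37, exchange it two or three times and let the discs equilibrate. Then I will image in that bath, adjusting for sharpness and watching cell health as I normally would.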